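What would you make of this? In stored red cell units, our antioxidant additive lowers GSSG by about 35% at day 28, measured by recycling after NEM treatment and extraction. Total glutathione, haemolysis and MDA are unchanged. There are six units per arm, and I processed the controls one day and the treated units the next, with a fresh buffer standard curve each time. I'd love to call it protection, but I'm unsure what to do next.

I wouldn't call it protection yet, because treatment and processing day are completely confounded. My first suspect is a difference in NEM or solvent carryover between days. Both can inhibit glutathione reductase and make GSSG read low, and a fresh buffer curve cannot reveal that.

Next is a difference in handling, since GSH is so abundant that oxidizing a tiny fraction before NEM blocks it could inflate the controls. The additive itself might also interfere with the assay. Unchanged total glutathione doesn't settle this, as GSSG contributes so little, while haemolysis and MDA offer no support but don't exclude a real effect.

I would proceed in this order:

1. Reassay retained extracts from both arms together, with and without a GSSG spike roughly equal to the endogenous amount. Similar recoveries of about 90 to 110% argue against inhibition. Poorer recovery in treated extracts, or results that rise on dilution after correction, point towards it.
2. If recovery is poor, extract again, remove residual volatile solvent under nitrogen and recheck the spike, since evaporation may not restore activity. Dichloromethane, chloroform and ethyl acetate can all slow the reductase when extract makes up much of the reaction. If that describes your assay, extract future samples three times with five volumes of 1-octanol, which barely dissolves in water and needs no evaporation, discarding the upper layer. Also add the additive to control material just before processing, since an immediate drop cannot be protection during storage.
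3. Repeat from fresh aliquots, because reassaying extracts cannot undo oxidation during preparation. If the units are now past day 28, comparing them at the same later age is still useful. Add NEM immediately on sampling, before acid, and process both arms blinded and interleaved. If you need two days, run three per arm each day, with a pooled QC and standards taken through the extraction.
4. For confirmation, split each donation between additive and vehicle to remove donor variation. Sample at baseline and day 28, and report GSSG per gram of haemoglobin alongside the GSH/GSSG ratio. If recovery remains unreliable, use LC-MS with a labelled internal standard.

If the difference survives, you can say the additive limits GSSG accumulation. Calling it protection would also need a functional benefit, such as better deformability or resistance to an oxidant challenge.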